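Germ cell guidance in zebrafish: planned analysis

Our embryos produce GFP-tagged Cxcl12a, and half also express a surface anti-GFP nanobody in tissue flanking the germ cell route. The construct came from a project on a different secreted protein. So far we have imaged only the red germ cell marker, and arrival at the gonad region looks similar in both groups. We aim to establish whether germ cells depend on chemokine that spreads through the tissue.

Arrival counts will be interpreted only after we have demonstrated capture. A nanobody that traps one ligand can miss another bearing a compatible tag, so normal migration could simply reflect an untouched supply.

1. Image GFP on the flanking tissue with and without the nanobody, correcting for autofluorescence. Accumulation should depend on the trap.
2. If none appears, express the ligand's receptor, Cxcr4b, in nearby tissue that normally accumulates no ligand, with a separate membrane marker. Repeat the capture check and inspect that tissue for effects of receptor signalling.
3. Score germ cell positions at a matched stage after migration should have ended.
4. Quantify GFP within the outlines of correctly positioned germ cells only, because distance from the source affects uptake. Compare embryo means with a Mann–Whitney test.

The receptor approach is borrowed from worm FGF, where it displaces only about half the target cells. Its strength here is uncertain, and steps 1, 2 and 4 will test it. Cells that arrive despite partial depletion may just need little chemokine.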